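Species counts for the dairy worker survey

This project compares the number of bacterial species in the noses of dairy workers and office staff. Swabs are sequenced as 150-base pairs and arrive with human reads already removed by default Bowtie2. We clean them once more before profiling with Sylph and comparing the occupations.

1. Filter the delivered reads against T2T-CHM13 both with default end-to-end Bowtie2 and with unpaired `--very-sensitive-local`. The latter can eliminate roughly two-thirds of detected species despite previous cleaning.
2. Keep complete pairs and profile identically, so that only filtering differs.
3. Record 1 − (sensitive count / default count) per swab, because abundance summaries conceal the loss of rare species.
4. Compare occupations within each version and report both results. Neither count is established as correct, since filtering may remove real bacteria or false calls.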